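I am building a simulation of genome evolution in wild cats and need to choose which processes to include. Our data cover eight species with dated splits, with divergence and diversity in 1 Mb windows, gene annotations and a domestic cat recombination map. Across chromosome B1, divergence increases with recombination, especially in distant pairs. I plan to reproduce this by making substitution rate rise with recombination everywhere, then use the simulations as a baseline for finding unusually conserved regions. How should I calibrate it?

Recalculate the relationship in the middle half of B1 before you calibrate anything, because its sign may flip. Ends that recombine heavily and diverge just a few percent faster can mask an interior where substitution slows as recombination rises. Your baseline would then overpredict divergence in recombining interior windows and flag ordinary ones as unusually conserved.

1. Confirm that trimming is appropriate. Recombination and gene positions should be broadly conserved, and divergence profiles should curl upward at the ends as splits deepen. Fast regions elsewhere call for a different partition.

2. For every pair, compute the covariance of divergence d and recombination r, both across B1 and within its middle half. Move the cutoff around the start of the curl to see whether the sign holds.

3. Plot these values against split time T. With substitution rate k, Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r), so halving each slope gives your calibration target. Correlation is unsuitable because its denominator also increases with time.

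4. Compare the change over time with the diversity–recombination covariances in living cats. If it is far larger, bigger ancestral populations are an unlikely explanation.

5. Repeat with exon density, for which constraint predicts an increasingly negative covariance. Check whether exons or GC content account for the recombination trend.

6. Bootstrap genomic blocks, using each draw for all pairs. Pairs spanning one ancestral node contain almost the same information.

7. Report the interior and whole-chromosome targets separately, and require the simulation to match both.

If the interior covariance is negative and declines with T, try purifying selection together with faster substitution at the ends, perhaps through GC-biased gene conversion. A good match will not prove that mechanism, since trimming leaves some conversion and cannot distinguish selection from mutation rate variation. Results from different groups disagree, so run this check on every chromosome you simulate.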